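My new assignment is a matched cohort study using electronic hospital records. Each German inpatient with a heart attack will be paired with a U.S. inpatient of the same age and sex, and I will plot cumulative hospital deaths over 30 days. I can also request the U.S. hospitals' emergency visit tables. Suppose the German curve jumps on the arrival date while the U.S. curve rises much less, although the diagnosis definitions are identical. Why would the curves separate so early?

I should request the emergency tables and restore the missing U.S. deaths before interpreting that jump. U.S. inpatient data omit people who die in the emergency department before admission, while German data count them. Matching cannot recover patients who never entered the file. Nationally, about one in eight U.S. hospital heart attack deaths is missing, although these hospitals' share could differ.

The omission itself is established, but its cause is less certain. Billing rules are a likely explanation, and admission workflow could also account for it. The repair is the same either way.

I will identify unadmitted emergency deaths with heart attack as the first-listed diagnosis, E, and add them as both cases and deaths. U.S. mortality before matching then changes from D/N, inpatient deaths over inpatient cases, to (D + E)/(N + E). Emergency patients released alive or sent elsewhere stay out. This may overcorrect, as some additions could be out-of-hospital arrests that Germany would not classify as heart attacks.

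I will rematch from the enlarged pool and show both sets of curves and mortality ratios, without attributing any remaining gap to care quality.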